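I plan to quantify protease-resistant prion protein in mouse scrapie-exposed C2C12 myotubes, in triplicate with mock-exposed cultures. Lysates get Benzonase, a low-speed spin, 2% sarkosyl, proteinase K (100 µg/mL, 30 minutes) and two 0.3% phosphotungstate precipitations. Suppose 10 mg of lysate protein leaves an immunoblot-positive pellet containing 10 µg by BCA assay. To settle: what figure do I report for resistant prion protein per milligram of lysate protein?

The obvious calculation is 10 µg divided by 10 mg, or 1 µg per milligram. That assumes essentially all the protein in the pellet is prion protein.

However, BCA measures total protein, and a positive immunoblot shows only that PrP is present. Proteinase K leaves other resistant proteins and fragments, and phosphotungstate enriches prion aggregates without purifying them. Myotubes could contribute ferritin, collagen and cytoskeletal remnants. Carryover of just 0.1% of the starting protein would account for the whole pellet, and PrP is a minor cellular protein, so contaminants could easily dominate. The mock pellets will indicate that background, but subtracting them is unreliable because infection may change what co-precipitates.

To measure PrP itself, I need to run denatured pellet dilutions beside known amounts of recombinant mouse PrP on a quantitative immunoblot, using an antibody against the resistant core and staying within the linear range.

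**No figure for resistant prion protein can be reported yet.** The 1 µg/mg describes total protein recovered in the pellet and is only an upper limit on its PrP content.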